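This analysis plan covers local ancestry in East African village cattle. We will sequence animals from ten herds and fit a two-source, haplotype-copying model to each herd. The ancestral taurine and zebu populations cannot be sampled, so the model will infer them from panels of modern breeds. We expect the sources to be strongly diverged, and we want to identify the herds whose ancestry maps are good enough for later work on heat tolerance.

Assess every herd by Rst and expected accuracy together, and approve none solely because its sources have a high Fst. Rst expresses how differently the donor panels relate to the two sources. In MOSAIC fits to human SNP data, it tracks expected accuracy modestly, while source Fst shows essentially no correlation. That advantage has not been established in cattle or with other software, so we will use it as a starting point and check it by simulation.

1. Build partial genomes for sources a and b by allocating each segment to its most probable ancestry. Set aside herds with almost none of the minor ancestry, for which Fst cannot be estimated reliably.

2. Estimate Fst, denoted F, between a and b and between each source and every breed panel p. Apply the Weir–Cockerham estimator with the counts available at each site, and sum numerators and denominators separately before taking the ratio.

3. Calculate Rst as the mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

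4. Calculate E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] from haploid ancestry probabilities X at G positions, and average over ancestries. Treat it as optimistic, as it is for MOSAIC in humans.

5. List Rst, E[r²] and source Fst for every herd. With no established Rst cutoff, use the ranking to direct attention.

6. For herds at the bottom of that ranking, check whether the same breed is closest to both sources, compare the admixture date with one from another method, and consider whether fewer sources would suffice.

7. Simulate the fitted events from cattle haplotypes, withholding the source breeds from the donors. Refit with progressively more distant donors, and see whether Rst and true accuracy decline together. If this points to the panels, try more closely related breeds first.

We will carry forward the herds that are well supported by E[r²] and Rst and whose matching simulations recover ancestry accurately.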